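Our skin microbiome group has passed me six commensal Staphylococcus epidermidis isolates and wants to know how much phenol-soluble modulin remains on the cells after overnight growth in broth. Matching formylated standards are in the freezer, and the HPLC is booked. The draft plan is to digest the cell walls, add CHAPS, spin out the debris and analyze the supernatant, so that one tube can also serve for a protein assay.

Sharing one tube could cost me the peptide I want. In S. aureus, a cleared CHAPS lysate gives less PSM than washing unbroken cells. Adsorption to freed proteins or lipids is the suspected reason. I don't know that S. epidermidis behaves identically, but its PSMs are also amphipathic, and a surface question gives me no reason to open the cells.

I'll start with pellets from 5 ml, vortexed intact for 10 minutes in 300 µl of 6 M guanidine hydrochloride and cleared at about 20,000g for 5 minutes. After drying and cleanup in 40% acetonitrile, I'll quantify against our standards, confirming that this species' peaks separate. The protein assay can have another pellet.

For one isolate, I'll also compare intact and digested portions in 2% CHAPS, with and without peptide added before the spin. The spiked-minus-unspiked difference, divided by the amount added, gives recovery. Fewer gel bands in the wash at equal cell loads will support intactness. I'll report extractable surface peptide and make no claim about totals.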